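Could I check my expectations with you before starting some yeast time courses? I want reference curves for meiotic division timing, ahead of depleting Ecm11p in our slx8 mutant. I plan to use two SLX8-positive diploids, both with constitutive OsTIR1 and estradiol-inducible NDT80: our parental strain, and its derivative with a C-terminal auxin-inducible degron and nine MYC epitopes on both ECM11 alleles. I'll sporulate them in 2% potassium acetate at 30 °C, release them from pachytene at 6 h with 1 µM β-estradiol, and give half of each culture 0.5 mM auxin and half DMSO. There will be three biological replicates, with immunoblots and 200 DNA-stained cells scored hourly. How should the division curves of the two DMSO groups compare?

Your DNA stain reports when nuclei separate, which in this system depends mainly on when Ndt80 appears and drives production of Cdc5 and the cyclins. It reports on Ecm11 only indirectly.

The main concern is that DMSO-treated degron cells may not have fully normal Ecm11. Constitutive OsTIR1 can cause degradation without auxin, and a bulky tag on both alleles could impair synaptonemal complex assembly. To shift your curve, though, that defect would have to delay divisions by a good fraction of your hourly sampling interval. Losing Ecm11 chiefly prolongs prophase, and your six-hour arrest absorbs much of that difference, while induced Ndt80 largely bypasses the checkpoint responsible. Even cells with no functional Ecm11 should mostly divide after release, so a partial defect should have little effect in an SLX8 background.

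Unequal entry into meiosis could also separate the curves, mainly by changing their plateaus. With matched pregrowth, there is little reason to expect a consistent difference between such closely related strains.

I would expect the two DMSO curves to overlap closely, with meiosis I beginning roughly one to two hours after estradiol and most responding cells completing both divisions by roughly three to four hours. They should serve as your timing references. Overlap would not establish that tagged Ecm11 is fully functional, and the MYC blot cannot compare it with the untagged protein, so keep the tagged DMSO control when you move into slx8.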